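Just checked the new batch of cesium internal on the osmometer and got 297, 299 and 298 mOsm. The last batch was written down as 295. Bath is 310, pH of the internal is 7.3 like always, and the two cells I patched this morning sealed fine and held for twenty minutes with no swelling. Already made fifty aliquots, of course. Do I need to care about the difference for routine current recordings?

No, keep the aliquots and use them. Your readings average 298 mOsm, only 1% above the last batch, which is within ordinary variation from weighing, pH adjustment and the osmometer itself. The internal is still about 12 mOsm below the bath, a comfortable gap for whole-cell recording, and two cells holding for twenty minutes without swelling back that up.

There's no need to dilute it or treat the recordings as a separate dataset. Just note the batch and osmolarity as usual, and keep the tubes tightly capped in the freezer. If it contains ATP or GTP, thaw a fresh aliquot each day and keep it on ice.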